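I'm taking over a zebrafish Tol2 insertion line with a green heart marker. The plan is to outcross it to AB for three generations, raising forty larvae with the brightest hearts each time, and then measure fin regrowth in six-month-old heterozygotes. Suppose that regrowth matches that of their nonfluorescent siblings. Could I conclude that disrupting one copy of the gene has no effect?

That inference assumes that the tag and the mutation stay together. But a tag inserted elsewhere looks much the same, and its intensity depends on its surroundings and dose. Breeding for intensity can preserve a bystander while the copy of interest segregates away.

If these fish have another Tol2 insertion, my bright hearts might belong to animals with two intact copies of the gene. I'd report no effect without ever testing the mutation. I have no evidence of that here, though it happens in flies: backcrossing can split mini-white jeb[k05644] into a correct orange-eyed line and an incorrect red-eyed one, both homozygous lethal. The red line has abnormally high target mRNA too, so altered expression wouldn't reassure me.

I'll sort larvae of the same age by brightness and raise every class, faint ones included. Fin clips from the breeders will go into a PCR spanning the transposon–gene junction, with internal transposon and genomic controls. An internal band without a junction band would mean an insertion elsewhere. I'll interpret regrowth only in a family that gives one fluorescent class and retests junction-positive.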